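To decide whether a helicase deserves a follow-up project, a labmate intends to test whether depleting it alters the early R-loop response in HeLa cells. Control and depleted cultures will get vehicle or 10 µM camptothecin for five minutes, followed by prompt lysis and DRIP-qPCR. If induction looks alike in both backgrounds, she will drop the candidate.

DRIP on human cells lysed directly after this pulse misses transient hybrid gains and blunts stable ones at selected loci. Her two backgrounds could therefore look alike simply because induction went undetected in both.

Every culture, including vehicle, needs a PBS wash followed by 15 minutes in drug-free medium before lysis. Hybrids may also build up during that time, so a knockdown effect could reflect the washout period as well as the pulse. She should add the recovery, report its length, and judge the helicase on those samples.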